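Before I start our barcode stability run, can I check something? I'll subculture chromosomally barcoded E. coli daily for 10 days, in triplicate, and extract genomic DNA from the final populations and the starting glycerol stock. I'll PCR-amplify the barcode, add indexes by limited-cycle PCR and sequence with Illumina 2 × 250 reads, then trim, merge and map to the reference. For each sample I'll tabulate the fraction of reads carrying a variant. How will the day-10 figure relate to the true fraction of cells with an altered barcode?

It helps to estimate the real signal first. Assuming 1:100 to 1:1,000 transfers, you'll have about 70–100 generations. At a few times 10⁻¹⁰ mutations per base per generation, a neutral 20-base barcode would be altered in roughly one cell per million, barring a chance ride on a selective sweep.

Now follow the DNA. Glycerol and freezing should barely affect its sequence, and tubes and cleanup beads mainly lose material. Extraction can oxidise guanine, and cycling heat deaminates cytosine, both creating false substitutions. The polymerase also miscopies. At roughly 10⁻⁶ to 10⁻⁴ errors per base per doubling, depending on the enzyme, 25 doublings leave about 0.03–3% of barcodes altered. Limiting the indexing cycles doesn't undo earlier errors. Trimming and merging remove many sequencer errors, but both reads faithfully report a PCR error. Even the optimistic background is hundreds of times your signal.

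Mapping could work the other way by discarding large changes, and deletions of a primer site won't amplify at all. These events should be far too rare to offset the excess.

Your day-10 figure will therefore greatly overestimate the altered fraction, probably reading around 0.1–1% and closely resembling the stock. Subtracting the stock won't recover the true value, because variation between libraries will exceed it. Use a proofreading enzyme, prepare several stock libraries alongside the endpoints, and report no increase above that measured background, with an upper bound. That is enough to show practical stability. Measuring the actual fraction would need duplex molecular tagging before amplification and millions of input genomes.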